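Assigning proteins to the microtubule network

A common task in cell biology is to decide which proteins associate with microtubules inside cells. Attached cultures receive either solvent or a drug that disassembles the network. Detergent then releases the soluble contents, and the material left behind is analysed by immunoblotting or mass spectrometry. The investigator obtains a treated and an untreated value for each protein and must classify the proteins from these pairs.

The natural first move is to attribute every difference to microtubules and regard the remaining material as a fixed background. That background, however, includes nuclei and responds to treatment too. The correct accounting is:

Change in residue = gain on other retained structures − loss from microtubules.

Dynein shows that the first term can dominate. Although it is a microtubule motor, it increases in the residue after nocodazole, together with dynactin, BICD2 and LIS1. The apparent cause is recruitment to the extraction-resistant nuclear envelope, much as normally occurs in G2. Dynein can thus serve neither as a loading standard nor as proof of microtubule loss.

Begin by titrating nocodazole against tubulin staining, from 6 µM for one hour. Some stable microtubules will persist. Prepare vehicle cultures and cultures given 6 µM taxol for 30 minutes. Extract each for five minutes at 4°C with 100 mM PIPES pH 6.9 containing 30% glycerol, 5 mM MgCl2, 1 mM EGTA and 0.1% each of Triton X-100, NP-40, Tween-20 and 2-mercaptoethanol. Solubilise the remainder in 8 M urea, and verify depletion of tubulin plus MAP4 or EML4.

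For a screen, combine equal amounts of isotope-labelled residues and obtain normalised log2(drug/vehicle) ratios from replicates. Order proteins by nocodazole depletion, test ten-protein sliding windows for enrichment of microtubule annotations, and place the threshold where ten successive windows show none.

Depletion suggests association. Taxol may add modest enrichment, but do not demand it, because true binders including EB3 and MAP4 are displaced. An increase with nocodazole suggests relocation, especially across a complex. Locate candidates by imaging treated and untreated cells, both intact and extracted, starting with the nuclear rim for those that increase.

A lack of depletion never excludes binding, as weak binders can also wash out. The fractionation pattern rests on one human line, and relocation of dynein's partners is partly inferred. Measure it for your own cell type and cell-cycle conditions.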